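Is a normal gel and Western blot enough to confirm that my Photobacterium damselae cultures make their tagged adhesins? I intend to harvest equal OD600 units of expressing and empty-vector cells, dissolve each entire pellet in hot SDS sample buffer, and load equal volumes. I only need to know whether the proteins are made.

Yes. Adhesins can make pellets of this species slower to disperse, in one strain at any rate. That matters when someone wants to declare a protein ineffective from negative settling and biofilm tests, and they should first roll intact pellets beside a control and track supernatant OD600.

You are dissolving the whole pellet, so the speed at which it would shed cells cannot alter what you load. Run the blot as planned, with a loading control, and look for tagged bands absent from the vector lane.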